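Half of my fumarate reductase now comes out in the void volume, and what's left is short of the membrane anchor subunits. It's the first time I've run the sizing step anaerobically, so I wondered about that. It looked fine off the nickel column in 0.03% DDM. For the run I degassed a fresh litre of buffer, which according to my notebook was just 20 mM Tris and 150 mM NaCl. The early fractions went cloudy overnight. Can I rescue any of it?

You can probably rescue some. If the notebook is right, the buffer had no DDM, so the column stripped the detergent and the complex aggregated through its membrane anchors, leaving some soluble catalytic subunits behind. Anaerobic running is unlikely to be responsible.

Pool the void fractions, add DDM to about 1%, and mix gently for one to two hours at 4 °C. Spin at 100,000 g for 30 minutes, then rerun the supernatant in buffer containing 0.03% DDM. Try a small portion first, comparing supernatant and pellet on a gel. Expect modest recovery, since material that has gone cloudy often stays aggregated. Don't boil the gel samples, because the anchors can aggregate and seem to be missing.

Keep whatever elutes at the intact complex's position with all its subunits, and check it with a quinol analogue. Benzyl viologen activity won't prove it is intact, because the anchorless enzyme does that reaction too. The later peak may still be useful for such assays.

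For structural work or careful kinetics, I'd use leftover nickel eluate or start a fresh prep. Clean the column first with NaOH according to its instructions, then equilibrate with two column volumes of detergent buffer. Add the DDM from a concentrated stock after degassing, so it doesn't foam.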